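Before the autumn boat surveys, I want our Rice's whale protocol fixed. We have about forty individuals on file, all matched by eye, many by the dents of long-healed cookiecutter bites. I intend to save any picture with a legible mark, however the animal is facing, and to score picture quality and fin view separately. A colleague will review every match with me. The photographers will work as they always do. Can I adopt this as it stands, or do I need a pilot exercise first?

I can adopt it without a pilot. Healed, depressed scars on Rice's whales can show well in oblique boat photographs and help with matching, and a hand-matched file of our size makes generous retention practical. Falling back on broadside frames while I ran a test would only withhold useful evidence.

I don't need to know why the scars show, either. Shading might bring out their depth, or those frames might just be nearer or better lit. A legible scar is worth saving in both cases. I would need paired views of the same scars before asking the photographers to seek oblique shots, but I'm not asking that.

What I do need is to spell out the matching standard. My colleague and I must both agree, at least one feature must be conspicuous, and an ordinary-looking fin requires more than one body mark. Pictures without discernible detail get dropped, though never on a score alone. I'll add those lines and use the protocol from the first survey.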